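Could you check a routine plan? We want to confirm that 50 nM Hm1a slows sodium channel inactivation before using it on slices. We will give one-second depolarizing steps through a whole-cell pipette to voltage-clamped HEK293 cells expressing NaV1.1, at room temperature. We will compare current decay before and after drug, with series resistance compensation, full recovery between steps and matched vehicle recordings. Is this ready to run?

Long steps through a pipette do bring a known blind spot to mind: stimulating beyond an amplifying stage can hide changes within it. In CA1 neurons, step-evoked firing can miss Hm1a, probably because somatic current skips dendritic amplification. There you would set synaptic input to 50% firing and hold it fixed, expecting more spikes in both oriens interneurons and wild-type pyramidal cells.

That problem needs an input stage to skip, or a spike count standing between the channels and your measurement. Your cells have no dendrites or synapses, and voltage clamp reports the sodium current itself. Slower inactivation will appear directly as slower decay, so run the steps as written.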